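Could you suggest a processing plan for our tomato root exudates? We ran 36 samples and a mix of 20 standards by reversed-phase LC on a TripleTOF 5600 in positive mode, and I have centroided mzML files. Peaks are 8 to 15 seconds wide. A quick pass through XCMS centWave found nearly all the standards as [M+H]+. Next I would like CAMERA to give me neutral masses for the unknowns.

Pick the peaks again with the prefilter off. Its default, `c(3, 100)`, requires three scans of intensity 100 or more. In centroided TripleTOF files, protonated ions often pass while most adducts and fragments fail. Your standards then look fine, but CAMERA needs two related ions to infer a mass. Lowering `snthresh` cannot help, because the prefilter acts first.

1. From the raw spectra, list each standard's co-eluting adducts and fragments, covering weak and early compounds.
2. Run `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Allow for slower processing and perhaps two or three times as many features.
3. Tighten the prefilter and `snthresh` only as far as your listed ions survive.
4. Group with `groupFWHM`, then annotate with and without `groupCorr`. Lower its cutoff if it splits known pairs.
5. Score each run by correct neutral masses, and keep unannotated features as tentative [M+H]+.

The evidence for these settings is narrow, so compare against your first pass.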